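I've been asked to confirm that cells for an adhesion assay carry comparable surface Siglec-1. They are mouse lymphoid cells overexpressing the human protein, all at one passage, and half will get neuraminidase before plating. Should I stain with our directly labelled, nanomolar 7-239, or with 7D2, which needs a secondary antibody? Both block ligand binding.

I'd be comparing amounts through a single site, with the target's partners present in only one batch. Whatever is tucked away gets missed. Aggregated proteins can similarly appear to have no lipid anchor, probably because clumping buries it.

My untreated cells keep the sialic acids that engage Siglec-1, so they could read low, and I might reject well-matched batches.

Neither tight binding nor ligand blocking protects against this. It is simply known that 7-239 staining rises after desialylation without implying extra receptor, whereas 7D2 moves only slightly. That justifies the extra incubation. I'll titrate 7D2 on both batches, subtract each one's background, and compare medians as an approximate measure of abundance.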